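A neuroscientist would naturally assume that a young rat's brain is a smaller version of an adult's. Slow electrical waves flip polarity at a known depth in adult sensory cortex, so in pups the flip should be shallower. In anaesthetised two-week-olds it is about twice as deep, because immature middle layers leave a deeper current source dominant.

The adult landmark depends on adult circuitry, although nothing in the number says so. Any rule of thumb can conceal its origins in this way, making unfamiliar subjects seem familiar.

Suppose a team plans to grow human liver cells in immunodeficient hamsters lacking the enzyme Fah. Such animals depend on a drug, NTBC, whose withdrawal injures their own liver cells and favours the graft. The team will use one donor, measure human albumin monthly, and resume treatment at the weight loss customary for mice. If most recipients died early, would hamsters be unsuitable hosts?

The weight limit has also travelled between classes of animal, bringing assumptions about how much warning the body gives. Mice correspond to the adult brain and hamsters to the young one. The analogy cannot tell us which way hamsters differ, but rats give reason for concern. Without the drug, Fah-deficient rats survive about ten days, compared with a mouse's four to eight weeks. If hamsters are similar, a useful host could be abandoned because treatment came too late.

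In rats, weight does not reliably follow liver injury, so rescue goes by the calendar. From a week before transplantation, they receive seven days at 0.2 mg/L NTBC and four at 5 mg/L, repeatedly. Two extra low-dose days per cycle kill about half.

Before judging hamsters, the team should compare weight with liver enzymes in small untransplanted groups, find an injurious but survivable dose, and determine the longest phase tolerated repeatedly. It should then transplant on that fixed schedule, rescuing sooner whenever an animal sickens.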